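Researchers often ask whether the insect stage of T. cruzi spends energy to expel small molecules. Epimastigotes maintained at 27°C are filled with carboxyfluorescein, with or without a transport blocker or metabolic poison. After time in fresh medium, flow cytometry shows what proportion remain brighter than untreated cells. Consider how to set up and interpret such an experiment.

**1. Why is incubating everything at 27°C insufficient?**

Real transport can be missed. Untreated parasites probably empty slowly at their growth temperature, leaving little contrast with inhibited ones.

**2. What should be done instead?**

Perform loading and efflux at 37°C, with a companion 27°C series and separate controls for each. Use roughly 600 µM indomethacin, 7.5 mM probenecid, or a 60-minute, glucose-free pretreatment with 40 mM azide.

**3. How much difference should warming make?**

Expect severalfold more dye-retaining cells after subtracting controls. Evidence across strains is thin, so pilot both temperatures and verify survival.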